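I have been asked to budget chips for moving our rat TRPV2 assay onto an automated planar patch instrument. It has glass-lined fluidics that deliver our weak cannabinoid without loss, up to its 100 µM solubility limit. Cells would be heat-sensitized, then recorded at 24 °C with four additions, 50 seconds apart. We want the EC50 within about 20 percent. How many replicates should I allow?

Most people would worry about a greasy compound sticking to the tubing, but these fluidics deliver it intact. What bothers me is that the additions proceed whether or not the previous response is complete. Cutting off a slow approach makes every replicate err on the same side, so averaging tightens the error bars around a biased value.

In conventional recordings, sensitized rat TRPV2 can be nowhere near steady state after minutes of cannabinoid at room temperature. The reason is unknown, but I suspect that a chip will behave similarly. I could spend the budget measuring undersized currents and a distorted EC50 very precisely. One prolonged application at a low concentration should show whether 50 seconds is enough.

If the current keeps climbing, sensitization alone will not do, and I need a warm pilot before counting replicates. That means one agonist-free ramp to about 60 °C, followed by a constant, subthreshold 42 °C for the baseline and for 10, 30, 60 and 100 µM, each held until level. I must check that the instrument can deliver this and that its seals survive, using identically heated vehicle and untransfected controls. Otherwise the assay stays on the manual rig. I will calculate the replicate number from the scatter among those settled curves.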